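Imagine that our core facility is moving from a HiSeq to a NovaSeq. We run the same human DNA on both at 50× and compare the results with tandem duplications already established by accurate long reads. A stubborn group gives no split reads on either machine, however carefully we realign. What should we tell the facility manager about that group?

You may want to say that those junctions look just like the reference. But both machines can sequence the same junction badly, and most unsupported duplications do have distinguishable junctions.

So build an accurate allele from the long reads and ask two questions. What fraction of read-length windows across its breakpoint prefer the reference with just that duplication inserted over the plain reference? And how many real reads from each machine cross it without error?

Below 0.3, blame an uninformative junction. At 0.5 or higher, with under five clean reads while supported duplications have plenty, suspect the sequencing.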